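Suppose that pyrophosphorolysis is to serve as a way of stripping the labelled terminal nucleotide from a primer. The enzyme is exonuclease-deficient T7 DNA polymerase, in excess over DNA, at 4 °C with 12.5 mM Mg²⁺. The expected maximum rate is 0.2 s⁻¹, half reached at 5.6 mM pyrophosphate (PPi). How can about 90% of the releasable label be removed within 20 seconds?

The job is brief, and needs more reagent than will stay dissolved. Solubility describes where a mixture ends up, and a quick process can finish before it gets there.

Here, staying under the roughly 5 mM limit for PPi with magnesium would miss the target, since 4 mM removes only about 80%. Yet freshly mixed Mg-PPi takes about 30 seconds to precipitate, and 12 mM gives a half-life near five seconds.

Put PPi, for a final 12 mM, with the enzyme–DNA in magnesium-free buffer. Start by adding Mg²⁺ with 20 µM of the same nucleotide as unlabelled dNTP, which prevents label reincorporation and further shortening. Quench at 20 seconds, having confirmed that a blank stays clear that long. Do not discount the expected rate for calculated metal occupancy. It holds up at this concentration, probably because nucleotide release is much slower than the metal-dependent chemistry.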